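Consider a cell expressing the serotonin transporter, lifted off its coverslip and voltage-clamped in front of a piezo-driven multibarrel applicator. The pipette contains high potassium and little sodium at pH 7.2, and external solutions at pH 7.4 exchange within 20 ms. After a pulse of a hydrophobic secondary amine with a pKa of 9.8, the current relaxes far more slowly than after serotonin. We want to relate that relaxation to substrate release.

Reading the relaxation as release assumes that no new cycles start after the pulse. Fast perfusion cannot guarantee this, because the cell itself stores substrate.

The amine diffuses in as its neutral base, whose fraction is f = 1/(1 + 10^(pKa − pH)). Here f is about 0.004 at pH 7.4 and 0.00005 at pH 5.5. Passive entry scales with f times concentration, so we record from the outset in MES-buffered saline at pH 5.5, reducing entry about 80-fold. We leave the pipette unchanged and verify that serotonin's Km remains around 1 µM.

Less entry means less inhibition from inside, so amplitudes largely recover. We give 5-second pulses at −60 mV, divide by the same cell's response to 10 µM serotonin, and fit I = Imax·C/(Km + C), watching for a downturn that signals accumulation.

Some amine nevertheless enters and later escapes. In a simplified model, let A be the fraction of transporters cycling, k their rate of finishing, and b the rebinding rate:

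dA/dt = −kA + bU,

where U is the fraction that is free and facing outward. While bU remains appreciable, decay is slower than k, even in acid. Saturating blocker drives U toward zero, leaving A = A₀·exp(−kt).

We therefore jump from five to ten times Km directly into 100 µM cocaine at pH 5.5 and fit one exponential, doing likewise for serotonin. Repeating with tenfold more substrate probes residual permeation.

Finishing requires both release and potassium-dependent return, and return limits k to roughly 3 s⁻¹. The whole difference from serotonin can thus disappear, showing only that release is no slower than return. A persistently smaller k supports slow release or a slow conformational step. Peak recovery in sodium-loaded, potassium-free cells describes exchange and cannot substitute, so each rate needs its ionic conditions stated.

Experimental support is narrow and varies between laboratories. Test the prediction yourself by recording with and without blocker.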